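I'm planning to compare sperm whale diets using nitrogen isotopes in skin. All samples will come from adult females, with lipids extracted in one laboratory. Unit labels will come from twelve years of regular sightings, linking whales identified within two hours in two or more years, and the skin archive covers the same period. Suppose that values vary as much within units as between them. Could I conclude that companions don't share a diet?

**Best answer:** Raised nitrogen values in suckling calves would be the usual concern, but you are sampling only adults, though you should still allow for lactation and sampling year.

I'd look instead at using a cumulative label to stand for companionship at a particular time. When connections are added and never removed, the final grouping says that its members have associated, without saying when or how constantly.

Your "companions" might include two units sampled before they merged, or matrilines that often travel separately. If they fed differently, their differences would count as within-unit variation, and you could dismiss a shared diet that really exists. Such subsets can be linked many times over, so finding no single bridge wouldn't reassure me.

Before drawing that conclusion, rebuild the association network for every well-observed year, using daily half-weight indices. Modularity above roughly 0.3 suggests subdivision. Follow the subsets' days together and apart: if they progress from separation to almost constant company, keep them as distinct units and record when they joined. If they come and go, label them as modules of one unit. Compare isotopes both pooled and split, noting which samples predate any merger. Sparse years cannot establish that the whales were together.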